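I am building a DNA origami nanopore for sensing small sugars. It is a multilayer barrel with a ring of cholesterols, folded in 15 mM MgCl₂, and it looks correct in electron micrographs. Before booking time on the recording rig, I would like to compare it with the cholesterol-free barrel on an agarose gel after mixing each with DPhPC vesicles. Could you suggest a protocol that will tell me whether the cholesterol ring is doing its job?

Your magnesium could attach either barrel to DPhPC by bridging DNA and headgroups. Adding NaCl offers no guarantee, because it dissipates in the wells of a magnesium gel. Eliminate magnesium from barrels, vesicles, agarose and running buffer alike.

Wash both barrels five times through a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, and then repeat the microscopy. High sodium can keep origami intact, but findings elsewhere are mixed, and densely packed barrels may be less tolerant. If yours deteriorates, raise the NaCl first, and only then restore the minimum magnesium needed. Recheck the cholesterol-free barrel after every change.

Make vesicles in the same buffer and incubate 0–500 µM lipid with 3 nM barrels for about an hour. Run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 90 minutes, surrounded by ice water. Binding equals 1 − I/I₀, using free-band intensities with lipid (I) and without (I₀).

Credit the ring only if its barrel gives a defined, progressively shifting band while the control stays unshifted at 500 µM. Demonstrating insertion will still take your recordings.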